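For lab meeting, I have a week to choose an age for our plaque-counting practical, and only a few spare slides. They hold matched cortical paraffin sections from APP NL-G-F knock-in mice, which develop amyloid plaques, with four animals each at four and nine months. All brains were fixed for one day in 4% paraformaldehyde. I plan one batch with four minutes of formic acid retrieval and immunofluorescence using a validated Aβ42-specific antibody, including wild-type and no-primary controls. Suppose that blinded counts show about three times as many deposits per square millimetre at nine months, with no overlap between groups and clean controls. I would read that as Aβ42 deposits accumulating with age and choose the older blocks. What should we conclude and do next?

Let's start with what a counter actually records, which is a fluorescent patch in a measured area of cortex. A deposit has to cross the section, have its epitope exposed, bind antibody and be large enough to notice. Could any of that change threefold with age while the deposits stayed the same?

Retrieval is where I'd look first, because aggregated amyloid hides epitopes and four minutes of formic acid may not uncover them all. But fixation was identical and everything is stained together. If older, denser plaques were harder to open up, you would undercount at nine months, which works against your result. The mutations don't worry me either. As I know this model, the Arctic substitution lies in the middle of the peptide, away from the end that an Aβ42-specific antibody recognises, and both ages carry it anyway.

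What about older tissue simply glowing more? Lipofuscin does build up, but it would appear without primary antibody, and your controls are clean. The wild-type sections also argue against nonspecific binding, and blinding takes care of hopeful counting.

Then there's geometry. Larger plaques are cut by more sections and are easier to see, so threefold more profiles need not mean exactly threefold more plaques per volume. Still, growth is itself accumulation, and your students will be counting profiles too. Merging of neighbouring plaques would tend to shrink the difference, and cortical shrinkage on the scale needed to create it is implausible.

Four animals per age is modest, but complete separation with an effect this large is persuasive. It also fits what is known of this line, in which cortical deposition begins at around two months and increases over the following months. Your own counts would show that the older sections are countable with this very protocol.

So I'm confident in your reading that Aβ42 deposits accumulate between four and nine months. Choose the nine-month blocks and prepare the practical with the same staining, without spending the spare slides on further checks.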